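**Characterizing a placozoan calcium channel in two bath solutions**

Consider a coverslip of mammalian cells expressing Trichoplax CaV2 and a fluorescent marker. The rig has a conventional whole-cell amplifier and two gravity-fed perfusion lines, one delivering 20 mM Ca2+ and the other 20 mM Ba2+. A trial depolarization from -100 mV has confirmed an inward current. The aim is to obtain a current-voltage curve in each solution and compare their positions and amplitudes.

A step series assumes that earlier pulses have no lasting effect on later ones. For this channel, the assumption holds in Ca2+ at 30 s intervals. In Ba2+, however, the response declines with repeated stimulation even when pulses are separated by 60 s at -100 mV. An ascending series then understates the current at positive voltages and probably displaces the curve to the left. Waiting longer or discarding cells does not solve this. The remedy is a brief, strong hyperpolarization immediately before every test step.

Begin in Ca2+ with a cell passing about 100 pA, which limits voltage error when the current grows in Ba2+. Construct the sweeps identically in both solutions:

1. Acquire a short baseline at -100 mV.
2. Hyperpolarize to -200 mV for 50 ms.
3. Move directly to the test potential and allow the current to peak, initially using 200 ms. Sample about -50 to +80 mV over the series.
4. Return to -100 mV for 30 s. Reduce this interval only if repeated responses remain constant.

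As a control, deliver repeated steps to +10 mV in each ion, with and without the prepulse, and graph amplitude against pulse number. The prepulse should abolish the downward trend in Ba2+ without altering the Ca2+ current. Inspect leak throughout, because seals can weaken at -200 mV.

Properly recorded curves peak near 0 mV in Ba2+ and +20 mV in Ca2+, with half-activation around -10 and +5 mV, respectively. The Ba2+ maximum is roughly one and a half times the Ca2+ maximum.

The behavior is uncommon and unexplained, and the settings are effective without being proven optimal. Stable channels need no prepulse except to match a comparison. For an unfamiliar channel, also double the interval to test for accumulated inactivation, and use a Ba2+-only bath to exclude effects of ion mixing. A decline in both ions, or one that persists with the prepulse, probably has a different origin.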